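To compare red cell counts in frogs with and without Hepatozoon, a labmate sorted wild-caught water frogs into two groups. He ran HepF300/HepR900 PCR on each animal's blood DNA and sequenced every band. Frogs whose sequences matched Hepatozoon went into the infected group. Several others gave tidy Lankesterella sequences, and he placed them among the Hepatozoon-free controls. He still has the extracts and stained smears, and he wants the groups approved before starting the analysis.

Move the Lankesterella frogs out of the controls and mark their Hepatozoon status unknown. Despite being designed for Hepatozoon, these primers preferentially amplify eimeriorinids, the group containing Lankesterella, so a frog carrying both can yield one tidy sequence. Infected controls would blur his comparison. Retest those extracts with hemogregarine-specific primers or melt-curve qPCR, checking that the assay detects frog Hepatozoon. Gamonts on a smear also establish hemogregarine infection, but only a negative independent molecular test justifies "not detected." The evidence for this bias is limited and comes from reptiles, so check it with known mixtures.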